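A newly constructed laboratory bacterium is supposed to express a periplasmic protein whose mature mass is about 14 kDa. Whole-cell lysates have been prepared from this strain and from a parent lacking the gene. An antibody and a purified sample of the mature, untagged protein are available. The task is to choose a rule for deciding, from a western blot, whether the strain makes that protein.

Most people would first run the lysate beside the purified sample and require level bands. To see what that assumes, write migration distance as D(protein, background). The proposed test compares D(candidate, lysate) with D(standard, buffer).

Two inputs have changed, so a mismatch cannot be assigned to the protein. Background can matter: lysate can reproducibly slow the small subunit CfaB, placing it above identical purified material.

Holding background fixed gives the useful comparison:

Δ = D(candidate, lysate) − D(standard, lysate)

For identical proteins, Δ should be zero whatever the lysate does. To obtain the second term, add standard to parent lysate before sample buffer, matching growth conditions, cell equivalents and approximate band intensity. Include this on the initial gel, next to standard alone, test lysate and parent alone. Accept the candidate when Δ lies within your repeat-run tolerance and the parent lacks the band.

The slowing has little documentation beyond one protein in one gel system. Find its size in yours by calculating D(standard, buffer) − D(standard, lysate).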